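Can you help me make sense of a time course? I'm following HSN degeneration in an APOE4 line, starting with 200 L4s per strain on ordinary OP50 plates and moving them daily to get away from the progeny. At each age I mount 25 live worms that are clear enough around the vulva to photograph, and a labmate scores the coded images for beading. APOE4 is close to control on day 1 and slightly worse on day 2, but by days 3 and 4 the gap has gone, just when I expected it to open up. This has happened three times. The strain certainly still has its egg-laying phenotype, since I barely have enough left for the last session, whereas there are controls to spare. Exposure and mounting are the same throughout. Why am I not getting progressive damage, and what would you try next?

My best bet is that you are losing the worst-affected APOE4 worms before you image them. Animals with failing HSNs retain eggs, which hatch inside and kill the mother, often from about day 2 or 3. That would explain both your shortage and the disappearing gap. Choosing worms that are clear around the vulva adds a second filter, because it excludes egg-filled survivors. By day 4, you are probably comparing the healthiest APOE4 animals with ordinary controls.

The quickest check is to follow about 50 L4s per strain without sampling them, recording daily how many are bagged, otherwise dead, missing or too obscured to photograph. To test the link directly, image about 30 APOE4 worms on day 2, recover them onto individual plates and see whether those with more beading bag first.

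For the next time course, I'd prevent hatching by moving both strains onto about 50 µM FUdR at late L4. Starting earlier can disturb vulval development. FUdR can also affect aging and proteostasis, so keep an untreated arm through day 2 to check that the early difference is preserved. Add a day 1.5 and a day 2.5 session if you can, pick worms at random before judging their clarity, and record every unscorable animal. Report those and the losses alongside the beading scores. Simply starting with more worms would leave the bias intact.

If FUdR changes the phenotype, sterilize both strains another way, for example with a temperature-sensitive fertilization-defective background, keeping the temperatures matched.

Also ask your labmate how they score a faint or absent HSN. A badly degenerated process may have no beads left, so it can be counted as normal or dropped. Give breaks and cell loss their own categories and rescore your existing images. APOE4 can dim the reporter, so confirm apparent loss with DIC.

These signs do not always appear, so separately score the axon's path from soma to vulva, aiming for 80 to 100 worms per strain on day 3. It normally runs ventrally, either directly or after a short anterior stretch. Extra turns, diagonal stretches and hooks resemble guidance errors but can increase during adulthood with APOE4. Check each score against bagging in unsterilized siblings.

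If the gap still closes once bagging is prevented and those cells and shapes are counted, APOE4 may simply bring forward damage that controls develop a little later.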